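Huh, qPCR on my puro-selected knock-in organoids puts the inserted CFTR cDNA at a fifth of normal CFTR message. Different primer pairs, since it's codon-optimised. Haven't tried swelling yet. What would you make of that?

I wouldn't call that a failure. Different primer pairs aren't directly comparable, and a true fifth of normal could still give substantial CFTR function. Go ahead with swelling, using 5 µM forskolin for an hour plus lower doses, since the response saturates, alongside uncorrected and wild-type organoids.

If swelling is weak, I'd check these in order:

- The number may be off, so use ddPCR or copy-number standards for both amplicons, with no-RT controls and matched differentiation states.
- The culture may be mixed, as puro survival doesn't prove targeting. If only some organoids swell, pick clones and check both junctions.
- Expression per allele may be low. One targeted allele would give about half of normal at best, so uniformly weak swelling calls for biallelic clones, removing any separately driven puro cassette, or adding an intron. The cassette's promoter may suppress the native one even across a polyadenylation signal. This varies by locus, so compare message before and after removal.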